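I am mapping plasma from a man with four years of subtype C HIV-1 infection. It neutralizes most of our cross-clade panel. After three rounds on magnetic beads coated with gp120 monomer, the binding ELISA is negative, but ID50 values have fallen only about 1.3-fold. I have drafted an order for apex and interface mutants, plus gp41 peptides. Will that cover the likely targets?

Add single and double glycan knockouts at the N332 supersite, since antibodies there can fall back on adjacent glycans. Your ELISA shows only that binders to that gp120 preparation are gone. Up to roughly half of broad N332 responses can remain after such treatment.

Run each mutant beside its parent in at least four strains he neutralizes, spanning subtypes. If titers drop consistently, call the plasma N332-dependent regardless of the beads. Experience varies between groups, so record whether depletion actually predicts the knockout results in your samples.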